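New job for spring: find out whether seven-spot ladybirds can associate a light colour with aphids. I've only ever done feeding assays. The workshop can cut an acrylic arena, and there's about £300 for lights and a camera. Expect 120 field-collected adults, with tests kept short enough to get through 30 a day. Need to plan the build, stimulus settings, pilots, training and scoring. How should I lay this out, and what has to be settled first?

I'd train beetles individually with one colour rewarded and another unrewarded, then test them without food in a Y-maze. First settle whether they will walk and feed in the apparatus, which intensities give roughly even naive choices, and your aphid supply. Start pea aphids on broad beans a month ahead.

Ask for arms about 10 cm long, 2 cm wide and 1 cm deep, with opaque walls, a clear lid and diffusing end windows. Prototype it in card first. Fluon on the walls limits climbing, and fresh paper floors remove trails. Allow £80 for LEDs and dimmable constant-current drivers, £120 for an infrared-sensitive camera and 850 nm lighting, and the rest for spares.

Start with blue near 460 nm and green near 525 nm, avoiding red, which they see poorly. Borrow a spectrometer to match photon flux, then dim whichever attracts more first choices. Balance on first choice because that is what you will score. If one colour holds beetles longer, matching time spent could leave it too dim to draw half the first entries.

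House beetles singly at about 22°C with 16 hours of light. Use 30 for pilots, starting with 24 hours without food and aiming for 80% choosing within three minutes. Assign the rest to blue rewarded, green rewarded and unpaired groups of 30, which will detect only a fairly large effect. Unpaired beetles get the same lights and food at least an hour apart.

Train in small dishes, several at once, with three five-minute exposures to each colour daily for two days, in shuffled order. Give one small aphid per rewarded exposure so they stay hungry. Test the next morning, staggering three cohorts with ten from each group. Thirty tests take about three hours.

Balance sides, and score videos blind for the first crossing halfway down an arm, with arm times secondary and non-choosers reported separately. Your main comparison is the proportion choosing blue in the two trained groups. Even first choices don't guarantee even arm times, so compare times with the unpaired group's over a fixed test length.

If they won't walk the corridors, use a 20 cm open arena. If phototaxis swamps choice, light the floor in two colours and score searching time.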